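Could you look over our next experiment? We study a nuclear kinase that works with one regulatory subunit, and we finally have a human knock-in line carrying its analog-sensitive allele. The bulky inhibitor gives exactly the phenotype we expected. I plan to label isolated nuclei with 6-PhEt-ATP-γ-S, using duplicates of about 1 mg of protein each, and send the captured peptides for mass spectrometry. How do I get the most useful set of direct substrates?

Before harvesting, express a tagged copy of the analog-sensitive kinase in your knock-in. Your phenotype proves that the drug works, but the native amount of enzyme may label so weakly that you miss even its best-known substrate. Show by immunoblot that the level has risen, then pull down the tag and confirm that the regulatory subunit comes with it.

Next, label nuclei with and without the extra copy. Alongside them, run wild-type nuclei with analog and overexpressing nuclei with plain ATP. Treat a little of each with p-nitrobenzyl mesylate and blot for thiophosphate ester. You want a clear rise in specific signal. A severalfold gain in sites is possible, but the evidence is slim, so let your blot guide you. If the unmodified knock-in already gives strong specific labeling and known targets, use that.

Keep sites shared by both duplicates and missing from the controls, and check for known substrates. Overexpression can create artificial targets, so see which sites fall after inhibition in your original line, and verify your favorites with purified enzyme.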